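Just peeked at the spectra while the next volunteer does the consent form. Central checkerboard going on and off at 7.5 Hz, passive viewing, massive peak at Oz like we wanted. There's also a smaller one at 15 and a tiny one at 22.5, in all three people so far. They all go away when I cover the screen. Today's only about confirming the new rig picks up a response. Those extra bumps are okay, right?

Yes, they're fine. Those are the second and third harmonics of 7.5 Hz. On/off flicker isn't a pure sine wave and the visual system doesn't respond linearly, so peaks at exact multiples are expected, usually shrinking as yours do.

Their disappearance with the screen covered is good evidence that they're visual responses rather than electrical pickup from the monitor. With a big Oz peak in all three people, the rig is doing what you wanted to confirm, so run the next volunteer as planned.

Save a covered-screen recording alongside today's spectra and settings, as it makes a handy reference if the rig ever misbehaves.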